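Does giving every sample the same label make it harmless? In engineered heart tissue, the fluorescent sensor GCaMP6f binds calcium throughout culture. It slightly weakens healthy tissue while strengthening tissue with a faulty calcium regulator, probably by easing calcium-driven stress. The mutation therefore looks milder than it is.

In yeast, the label EdU marks newly copied DNA. A dose that suits normal cells can badly hamper copying in a mutant defective in packaging DNA, and nobody knows why. This mutation looks worse than it is. Both labels intervene in ongoing processes, with opposite consequences.

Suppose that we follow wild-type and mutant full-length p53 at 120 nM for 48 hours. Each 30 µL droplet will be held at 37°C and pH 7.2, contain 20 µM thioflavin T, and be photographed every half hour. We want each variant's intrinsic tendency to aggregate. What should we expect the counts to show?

Again the label accompanies the process and is free to alter it. Thioflavin T corresponds to the sensor or EdU, and assembly to contraction or copying. The parallels cannot give the direction, but for dilute p53 it is known: 10 to 20 µM suppresses aggregation, possibly through binding to assembling protein. Expect falsely low counts, with no assurance that both variants fall equally.

There is no established correction factor, so minimise the dye instead.

1. Begin both variants at 1 µM, which reveals aggregates without significantly perturbing p53.
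2. Incubate each with 0, 0.5, 1, 5 and 10 µM dye.
3. Match the final dye concentrations, then compare particle numbers, areas and intensities.
4. Use the lowest dose that permits live detection and agrees with the sample grown unstained.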